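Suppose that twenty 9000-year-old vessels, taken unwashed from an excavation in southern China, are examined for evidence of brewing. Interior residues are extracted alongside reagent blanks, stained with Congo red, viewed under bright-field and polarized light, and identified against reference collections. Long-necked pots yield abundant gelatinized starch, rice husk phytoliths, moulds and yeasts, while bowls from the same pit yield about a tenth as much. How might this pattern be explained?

The residues could come from the vessels' contents or from the ground in which they lay. Soil contains phytoliths, fungi and some starch, and reagent blanks test only for laboratory contamination. The bowls are the more informative comparison, because they shared the pit, the burial time and the extraction. Even if everything on them came from soil, an equal background would explain only about a tenth of the material in the pots.

That background need not cancel exactly, since the vessels differ in shape. A long-necked pot may hold damp sediment or shelter residues better than an open bowl, and its fabric or sampled area may differ. However, a bowl's interior is at least as exposed to soil, and these differences would have to produce a tenfold enrichment in several unlike materials at once. Better shelter could favour starch and fungi, but would do much less for durable silica phytoliths. Trapped soil should bring a general mixture of plant debris, and is a poor source of abundant gelatinized starch, which points to heating with water. Shape could thus alter the ratio, but is unlikely to create the whole pattern. Adhering sediment and exterior scrapings from the unwashed vessels would allow a direct check.

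Cooked rice that simply spoiled could also leave damaged starch and fungi, and microscopy cannot demonstrate intent. Yet narrow necks are awkward for cooking or serving porridge and well suited to holding liquid and restricting air, while leftovers could have gone mouldy in bowls too.

The likeliest explanation is a real difference in use: the long-necked pots were used to make or hold a fermented, probably rice-based drink. Moulds would have converted cooked starch to sugar and yeasts fermented it, with husks entering with the grain or a mouldy starter. The bowls' smaller yield fits brief contact during serving, other uses or burial background.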